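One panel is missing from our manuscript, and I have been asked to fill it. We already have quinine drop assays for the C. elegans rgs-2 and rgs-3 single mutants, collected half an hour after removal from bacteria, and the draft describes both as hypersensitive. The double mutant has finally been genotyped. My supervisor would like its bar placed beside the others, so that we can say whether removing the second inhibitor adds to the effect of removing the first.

Copying the old conditions seems fair, but the same number of minutes does not put these strains in the same state. They start out looking defective and turn hypersensitive as time off food passes. The singles get there in around 30 minutes. I should expect the double to need about 45 to match them on dilute quinine, and about 60 to respond normally to the strong dose. One new bar could have us claiming suppression when the double is merely late.

So the panel has to be a time course, and I must rerun the singles and wild type alongside the double. I will set up separate groups for 10, 30, 45 and 60 minutes on unseeded plates, offsetting the transfers to keep each scoring window brief.

Every strain at every time gets tested with buffer for background, 1 mM quinine for heightened responses and 10 mM for failed ones. I will place each drop in front of an animal crawling forward and record whether it backs up within four seconds of contact. My minimum is 40 animals per condition, spread across three days. That leaves about 20 percentage points of uncertainty in a difference, so a small additive effect would take more.

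For each dose and time, I will calculate mutant fraction minus wild-type fraction. The control must share the time point, since hungry wild-type worms also avoid less. Then I will graph those differences, test the genotype-by-time interaction and compare entire curves before saying anything about additivity.

The expected timings are thinly supported, so I will add later points if anything is still rising at 60 minutes. Any time we adopt for routine work gets confirmed with new animals, and the legend will give doses and waits. If the double recovers and becomes hypersensitive, I can call that consistent with excess signaling, which calcium imaging could test.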